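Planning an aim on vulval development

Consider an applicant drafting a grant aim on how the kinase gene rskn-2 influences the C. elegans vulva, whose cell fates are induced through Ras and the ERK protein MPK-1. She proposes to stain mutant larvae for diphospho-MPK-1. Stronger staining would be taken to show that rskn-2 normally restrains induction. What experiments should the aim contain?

An aim about induction must measure induction, because added phospho-ERK does not demonstrate added function. In the germline, deleting rskn-1 produces extra loop staining. Nevertheless, it suppresses the small oocytes of activated Ras at 25 °C and enlarges weak mpk-1 oocytes at 20 °C. A different gene in a different tissue could go either way, so the proposal should allow for suppression as well as enhancement. Nor should it cite lip-1 as a settled germline precedent, since laboratories are divided on the direction of its effect there.

The central experiment is to cross rskn-2 into activated let-60 Ras and weak mpk-1 backgrounds, using alleles that sensitize the vulva. Induced precursor cells are counted in double and single mutants at 20 °C and 25 °C. Any shift must precede induction in the third larval stage.

Staining supports this work when scored cell by cell, with marked wild type processed on the same slide. A claim about kinase activity additionally requires a substrate phosphorylation assay.

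The applicant should therefore build the aim around the crosses, and state that they will govern her conclusion about induction if staining disagrees.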